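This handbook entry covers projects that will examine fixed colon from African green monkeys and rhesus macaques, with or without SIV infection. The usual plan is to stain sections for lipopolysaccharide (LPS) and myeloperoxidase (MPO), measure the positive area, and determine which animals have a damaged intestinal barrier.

Judge each animal against uninfected members of its own species, and examine epithelial continuity and spread as well. Uninfected green monkeys from one captive population stain as intensely as some chronically infected rhesus despite a largely intact lining and nearly clean nodes, so these two stains cannot rank species alone.

1. Average LPS and MPO percent positive area over 9–12 random lamina propria fields at 200×. Compare within species, so that normal staining is not called disease.
2. Trace the percentage of epithelial length without claudin-3 in 3–4 stitched composites at 100×, because heavy LPS need not mean breaks.
3. Stain colon and axillary node for LPS-core and E. coli to see whether material has travelled beyond the gut.
4. Before sharing a threshold, stain uninfected colon from both species with known damaged colon in one batch, using negative controls, identical imaging and blinded scoring. Consider sharing only if both baselines are similarly low and well below damaged tissue.
5. Assign the verdict from baseline change, breaks and spread together, since damage need not show in all three.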